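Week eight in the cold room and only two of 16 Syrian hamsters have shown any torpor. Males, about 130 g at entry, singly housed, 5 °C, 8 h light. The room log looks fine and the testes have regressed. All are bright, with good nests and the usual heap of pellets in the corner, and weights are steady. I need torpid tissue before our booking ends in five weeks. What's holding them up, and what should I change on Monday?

Most likely it's the plentiful food. Well-fed Syrian hamsters often take three months to start, and shortage is a strong trigger. Yours are cold-acclimated, so on Monday I'd do the following:

- Restrict food, once your approval covers this in the cold. Clear hoards, keep nests and water, and give 10 g, then 5 g the next day, then 3 g daily. Expect torpor in about ten days, most reliably at 115 to 135 g. The ration is uncertain (seeds supply more energy than chow), so use one food and track weight. Skip this if underfeeding would confound your measurements.
- Agree weight-loss and bout-length limits for rewarming and refeeding, since failed arousals can kill. Watch torpid animals' breathing for five minutes daily, calling the vet immediately if it's undetectable.
- Keep temperature and lighting unchanged. Spot clean, minimise handling, and check for vibration or stray light.
- Look for missed bouts. Sprinkle sawdust on resting animals' backs daily. If it stays put, confirm torpor with an infrared thermometer.

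Collect from your two during their next established bouts, then from others as they start, recording their feeding. Some may never hibernate, so ask now about a four-week extension as a fallback.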